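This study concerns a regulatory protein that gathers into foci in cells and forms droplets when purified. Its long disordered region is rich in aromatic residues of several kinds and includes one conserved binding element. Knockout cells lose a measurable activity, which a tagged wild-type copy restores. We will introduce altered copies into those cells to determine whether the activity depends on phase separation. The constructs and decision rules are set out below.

Count each aromatic type outside the binding element, and change only the most abundant type to serine. Widen the substitution only if condensation persists. Mutate the rarer types separately, and assay condensation and activity at matched concentrations. Removing all aromatics together can destroy unrelated functions even with the binding element intact. TDP43 illustrates this: its helix-flanking tryptophans aid exon skipping but are unnecessary for droplets, whereas replacing its phenylalanines prevents droplets with little cost to splicing. We will treat any active, noncondensing mutant as evidence against dependence, and inactivity alone as inconclusive.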